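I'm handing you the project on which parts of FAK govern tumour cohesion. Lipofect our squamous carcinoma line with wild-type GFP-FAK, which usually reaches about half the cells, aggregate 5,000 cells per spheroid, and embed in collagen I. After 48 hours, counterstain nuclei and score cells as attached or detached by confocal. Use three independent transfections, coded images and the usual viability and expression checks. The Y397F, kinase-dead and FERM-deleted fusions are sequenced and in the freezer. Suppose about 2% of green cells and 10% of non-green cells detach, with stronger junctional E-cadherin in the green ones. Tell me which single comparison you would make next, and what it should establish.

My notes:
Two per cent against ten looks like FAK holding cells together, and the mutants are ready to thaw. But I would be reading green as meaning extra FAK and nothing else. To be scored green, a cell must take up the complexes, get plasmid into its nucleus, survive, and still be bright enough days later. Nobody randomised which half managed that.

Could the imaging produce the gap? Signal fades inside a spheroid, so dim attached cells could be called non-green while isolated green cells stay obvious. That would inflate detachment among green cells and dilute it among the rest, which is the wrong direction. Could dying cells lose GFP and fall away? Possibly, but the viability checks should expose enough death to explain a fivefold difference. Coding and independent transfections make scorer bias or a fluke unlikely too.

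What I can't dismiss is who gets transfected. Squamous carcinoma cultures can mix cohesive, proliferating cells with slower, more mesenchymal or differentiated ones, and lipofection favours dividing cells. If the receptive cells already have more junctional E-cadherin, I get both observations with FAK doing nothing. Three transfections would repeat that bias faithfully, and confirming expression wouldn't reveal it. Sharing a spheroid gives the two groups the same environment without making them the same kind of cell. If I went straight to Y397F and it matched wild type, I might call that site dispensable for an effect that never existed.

That shared environment raises another question: could the green cells be changing their neighbours? They touch them and remodel the same collagen, so non-green cells are an exposed group. The same gap could arise from FAK holding green cells in or from it driving non-green cells out. About 6% detach overall, and if the normal figure is nearer 1%, the apparent protection conceals increased escape.

I will therefore grow separate GFP-only spheroids, matched for size and green fraction, and compare their absolute detachment with that of GFP-FAK spheroids: whole population against whole population, non-green against non-green, and green against green. This should establish the direction of FAK's effect and which cells carry it. Reversal is only a risk, but it needs settling before I map any domains.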